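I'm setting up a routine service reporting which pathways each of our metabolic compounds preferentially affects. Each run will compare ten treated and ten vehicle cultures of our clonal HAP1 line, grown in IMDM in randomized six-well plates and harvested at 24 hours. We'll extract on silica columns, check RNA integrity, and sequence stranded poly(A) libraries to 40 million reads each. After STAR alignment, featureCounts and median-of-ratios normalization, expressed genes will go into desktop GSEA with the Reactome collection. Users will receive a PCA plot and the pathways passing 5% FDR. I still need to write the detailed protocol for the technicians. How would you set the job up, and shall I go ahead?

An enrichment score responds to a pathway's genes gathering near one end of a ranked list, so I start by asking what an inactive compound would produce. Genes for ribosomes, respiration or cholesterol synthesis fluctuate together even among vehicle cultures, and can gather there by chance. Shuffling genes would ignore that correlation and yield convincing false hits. Desktop GSEA's default of shuffling sample labels avoids that. But what would it report for an active compound whose effects are scattered without any pathway preference?

Genes are scored by signal-to-noise, the difference in means divided by the summed standard deviations. Cultures of one clone may be so alike that counting noise dominates that denominator, so abundant genes score far higher for the same fold change. A few of them can then carry a whole pathway. Shuffling labels mixes treated and vehicle cultures and erases those extreme scores from the null, so the pathway could pass 5% FDR with no excess of changed genes. Ten replicates do not cure this, although its severity depends on how similar your cultures are.

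I would go ahead, but check the first run before fixing the permutation type. Estimate dispersions with edgeR and plot signal-to-noise against mean count in bins of 1,000 genes. If the spread keeps widening beyond a few tens of reads, specify preranked GSEA with the unweighted statistic and gene-set permutation, cross-checking hits with camera to allow for correlation. Keep phenotype permutation if the spread is flat and dispersions mostly exceed about 0.1.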